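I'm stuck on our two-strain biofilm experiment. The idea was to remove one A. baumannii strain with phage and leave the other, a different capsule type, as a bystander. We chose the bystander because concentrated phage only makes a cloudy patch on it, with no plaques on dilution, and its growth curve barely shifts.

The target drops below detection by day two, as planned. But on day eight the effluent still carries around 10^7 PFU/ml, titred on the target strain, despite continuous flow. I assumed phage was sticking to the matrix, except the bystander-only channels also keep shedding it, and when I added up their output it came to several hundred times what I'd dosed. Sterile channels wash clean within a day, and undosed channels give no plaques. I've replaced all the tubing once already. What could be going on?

Your phage is almost certainly replicating in the bystander channels. Matrix binding cannot return several hundred times the dose, and your controls argue against the tubing.

My best bet is that the bystander was a host all along. In A. baumannii, a phage can multiply in liquid without forming plaques or denting the growth curve, so neither test established resistance. Capsule differences between agar and liquid may be why, though that is unproven. Next is a susceptible subpopulation specific to biofilms, or a host-range mutant selected over eight days. Target contamination is also possible, although those cells would have to persist under heavy phage pressure. An induced prophage is least likely, given the clean undosed channels.

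To check, dilute an overnight bystander culture 1:100 into 6 ml LB with about 10^4 PFU/ml of your original stock. Shake triplicates at 37 °C for three days, transferring 1:100 daily, and titre each day's filtrate on the target. Include phage-only, bacteria-only and target-plus-phage controls. Two transfers leave about 1 PFU/ml of carryover, so titres well above that mean replication. A rise that comes late or in only one tube could be a mutant, so repeat it.

Meanwhile, titre filtered bystander-only effluent alongside your original stock on both strains. If only the effluent forms individual plaques on the bystander, the phage has adapted. Purify a few, passage them on the target and retest. Retained activity points to mutation, so sequence them and look at the tail fibre genes, while lost activity suggests host modification let them escape restriction.

If both tests are negative, disperse an undosed biofilm and test 20 to 30 colonies against the original phage, including opaque and translucent forms. Susceptibility may vanish on subculture, so also add about 10^5 PFU/ml to freshly dispersed biofilm, broth cells and sterile medium, then titre on the target at 0, 6 and 24 hours. A rise only with biofilm cells supports a biofilm-dependent state. Run target-specific capsule PCR on the stock and undosed biofilm, and confirm by PCR that the effluent plaques are your phage.

If the bystander supports the original phage, swap it, screening replacements for phage amplification by broth passage and then in biofilms. Contamination just needs a fresh single-colony stock. For adaptation, repurify the phage and consider ending at two or three days. Freeze effluent and biofilm from each channel now, because an expanded host range could be a result worth following.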